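To measure autophagy, the cell's recycling process, microscopists block the breakdown of fluorescent reporter spots and count how many pile up. Long exposures can change counts even in mutants incapable of autophagy, possibly by disturbing other processes. Any extra spots arising that way are scored as recycling.

Cardiac physiologists meet a related difficulty. Blocking the late sodium current should shorten a mouse heart cell's electrical impulse, yet the blocker ranolazine lengthens it, probably by acting on other, unidentified currents. In both fields, the readout sums everything the drug does, while the interpretation mentions only one action.

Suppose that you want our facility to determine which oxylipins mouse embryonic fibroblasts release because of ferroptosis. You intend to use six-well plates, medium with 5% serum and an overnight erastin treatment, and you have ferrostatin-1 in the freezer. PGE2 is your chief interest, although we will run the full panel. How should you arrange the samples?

Assigning the release to ferroptosis will mean blocking it, and a blocker that also reaches ordinary production will have that loss counted as rescue. Ferrostatin-1 can indeed reduce prostaglandin release from healthy fibroblasts, possibly by removing peroxides that synthesis requires. Your uninduced cells are the equivalent of the autophagy mutant: they reveal what the drug does with no target process to stop. Omit that test and you may overstate ferroptosis dependence, even when PGE2 returns exactly to normal.

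Please submit five conditions, matched for serum and time: vehicle, erastin, ferrostatin-1 alone, both drugs, and cell-free medium. Record cell numbers and death. We will compare the fold induction with and without inhibitor, each against its own baseline. A ratio that drops clearly, to about one, supports rescue, whereas similar ratios leave the question open. Many oxylipins look elevated merely because dying cells no longer clear them from the medium, so we report net release only when erastin samples exceed both vehicle and cell-free samples.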